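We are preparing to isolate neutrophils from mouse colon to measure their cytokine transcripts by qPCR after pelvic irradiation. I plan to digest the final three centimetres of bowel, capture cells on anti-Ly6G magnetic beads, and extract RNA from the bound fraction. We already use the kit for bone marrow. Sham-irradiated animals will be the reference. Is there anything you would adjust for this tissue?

Your beads may capture epithelium along with neutrophils. Ly6G is abundant on normal distal colonocytes, though sparse or absent proximally. Since sham colons hold very few neutrophils, your reference RNA could be mostly epithelial.

Remove EpCAM-positive cells before capture, or sort live EpCAM-negative, CD45-positive, Ly6G-positive cells. Verify their identity independently by staining an aliquot for neutrophil elastase. Carryover with your kit is uncertain, so also check that the RNA contains Csf3r and Cxcr2 with negligible Krt8. Ly6g itself cannot demonstrate purity, and properly purified sham samples may yield too little RNA to compare.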